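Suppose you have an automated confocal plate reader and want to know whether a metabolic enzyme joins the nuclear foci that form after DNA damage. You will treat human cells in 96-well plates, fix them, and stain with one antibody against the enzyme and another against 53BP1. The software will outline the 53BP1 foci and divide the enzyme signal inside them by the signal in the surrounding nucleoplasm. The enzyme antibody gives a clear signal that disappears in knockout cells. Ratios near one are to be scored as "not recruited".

Think about what the instrument measures. It measures bound antibody, and we are about to read that as protein. An antibody can stain its target well in the rest of the cell and still miss it in nuclear puncta. In chicken cells overexpressing a truncated GFP fusion of p32, one p32 antibody stains the nucleoplasm and even cytoplasmic clumps, yet misses nuclear puncta that are visible by GFP. Nobody knows why. The evidence is qualitative and comes from one antibody and protocol, so we have to find out for ourselves whether our enzyme behaves this way.

Will more wells settle it? No, because every well uses the same antibody. The knockout tells us that the signal is specific, and the 53BP1 stain tells us that a different antibody works in foci. Neither tests our antibody in foci.

So add some wells. First, express a fluorescent fusion of the enzyme that keeps the epitopes and reaches the nucleus, removing a targeting signal if necessary. Second, damage, fix and stain those cells exactly as in the experiment, with the same enzyme antibody and a secondary you can distinguish from the other labels. Keep the 53BP1 marker, since it defines the foci you care about. Third, confirm that the antibody sees the diffuse or cytoplasmic fusion. Fourth, and this is the step that matters most, find the foci containing the fusion by its own fluorescence, and ask whether the antibody signal rises there too.

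Remember that these wells test detection only. An overexpressed fusion in foci proves nothing about where the native enzyme goes.

Now decide. If the antibody tracks the fusion, report ratios near one as "no detectable enrichment". If the fusion never enters the foci, the antibody remains unvalidated there. If the foci fluoresce and the antibody misses them, take "not recruited" out of the scoring script and report endogenous recruitment as undetermined.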